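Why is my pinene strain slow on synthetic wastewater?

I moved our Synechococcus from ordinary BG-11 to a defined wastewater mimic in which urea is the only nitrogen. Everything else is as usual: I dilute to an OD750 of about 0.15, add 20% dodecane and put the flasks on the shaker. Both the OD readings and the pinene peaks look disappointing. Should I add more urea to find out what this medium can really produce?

Before adding urea, grow some flasks without dodecane. Tolerating it in BG-11 does not guarantee tolerating it in your new medium. Dilute Cyanothece PCC 7425 is inhibited on urea by an overlay that barely bothers it on nitrate. That may not carry over to Synechococcus, and the mechanism is unknown, but it is easy to check.

Set up three flasks with solvent from the start, three that get it after 72 hours, and three that never do. Do likewise with nitrate replacing urea at twice the molar concentration. Within each medium, divide overlaid growth by solvent-free growth. A low ratio only on urea points to medium-dependent solvent sensitivity. Ratios near one with poor growth throughout point to the medium itself.

If the cells are sensitive, give them the three-day head start, and try longer or start denser if they still lag. Some pinene will escape, but such thin cultures probably make little, whereas stunting them reduces the later harvest. Pick whichever timing gives the most total pinene per litre of culture, counting what you removed in samples.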